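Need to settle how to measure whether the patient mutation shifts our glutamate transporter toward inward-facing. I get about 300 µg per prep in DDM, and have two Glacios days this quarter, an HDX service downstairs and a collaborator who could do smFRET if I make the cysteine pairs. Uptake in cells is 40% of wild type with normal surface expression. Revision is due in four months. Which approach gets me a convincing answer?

I would use smFRET, because it reports state occupancy and switching rates. Your 40% uptake could reflect either an inward bias or slower cycling, and reviewers will want those distinguished.

- In month one, adapt two published pairs reporting elevator motion, remove exposed native cysteines, and confirm that the constructs transport and retain the mutant defect. Agree on labeling first, since pairs within and between protomers need different schemes.
- In months two and three, compare wild type and mutant in sodium, sodium plus glutamate, and potassium, with TBOA as an outward-favoring reference. Aim for three independent preps and several hundred molecules per condition. About 50 to 100 µg usually covers a labeling.
- Keep month four for analysis and repeating the key comparison in liposomes, since DDM can shift the balance.

Send both existing proteins for HDX now, as one prep each should cover a basic comparison. It offers independent support, although altered exchange could also mean local destabilization.

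If you have no functional labeled construct by week six, combine HDX with state-dependent cysteine accessibility or crosslinking in membranes. Save the Glacios days for a supporting structure, since two days are unlikely to give replicated, trustworthy populations.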